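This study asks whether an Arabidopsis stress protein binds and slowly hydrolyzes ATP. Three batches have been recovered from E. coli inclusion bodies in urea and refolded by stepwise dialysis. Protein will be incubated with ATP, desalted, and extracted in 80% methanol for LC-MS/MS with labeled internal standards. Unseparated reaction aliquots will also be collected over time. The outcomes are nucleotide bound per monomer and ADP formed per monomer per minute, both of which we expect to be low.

Every batch will supply its own ATP-free protein control, extracted both directly after purification and after a matched incubation. Host ATP and ADP can persist through refolding, and subtracting only a protein-free blank would credit them to our reaction. This background is poorly documented and probably small, but it could matter at low occupancy, so we will measure it.

Using standards in a verified nucleotide-free matrix, we will report three quantities for each nucleotide, in moles per mole of each sample's recovered monomer:

1. Total occupancy is (protein with ATP − ATP alone)/monomer.
2. Baseline occupancy is (protein without ATP − buffer)/monomer.
3. Net gain is total minus baseline.

We will conclude that added ATP binds only if the gain exceeds replicate uncertainty, and we will treat occupancies as lower bounds. A substantial baseline will trigger an exchange experiment with ATP labeled differently from the internal standards.

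Turnover will be the ADP slope in unseparated complete reactions, less the ATP-only and protein-only slopes, divided by monomer concentration. Confirmation will use phosphate release, a mock purification, and active-site mutants, each with its own baseline.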